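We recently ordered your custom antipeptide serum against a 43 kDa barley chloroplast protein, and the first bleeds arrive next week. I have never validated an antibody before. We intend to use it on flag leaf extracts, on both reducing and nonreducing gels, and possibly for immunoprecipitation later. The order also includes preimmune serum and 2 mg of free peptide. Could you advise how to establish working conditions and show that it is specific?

Start with a dilution series on reducing blots, then test specificity with preimmune serum, peptide competition and, ideally, a sample lacking the protein. Store the serum in aliquots at -20°C or below, keeping a working aliquot at 4°C.

Grind frozen flag leaves into SDS buffer with protease inhibitors, add 50 mM DTT, and heat at 70°C for 10 minutes. Load about 20 µg per lane, transfer, stain with Ponceau and cut strips. Block in 5% milk in TBST and try serum at 1:500, 1:2,000 and 1:8,000 overnight at 4°C, with matching preimmune strips and one with secondary alone. Choose the greatest dilution that gives a clear band. Check whether 43 kDa includes the transit peptide, as the mature protein would then run smaller. First bleeds are often weak, so wait for later ones before judging the serum.

For competition, incubate diluted serum with 5 to 10 µg/mL peptide for an hour at room temperature, and develop alongside an untreated strip. Your band should disappear and be absent with preimmune serum. This shows peptide recognition, but another protein could share the epitope, so search the peptide against the barley proteome. A knockout or silenced line is the strongest test. Failing that, combine recognition of recombinant protein with enrichment in isolated chloroplasts. If extra bands persist, affinity purify the serum, reserving about 1 mg of peptide for this.

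For nonreducing gels, omit DTT and extract with 20 to 50 mM fresh NEM at pH 7 to prevent artificial disulfides. Repeat the controls, since background bands can change. Some sera give more nonspecific signal on Rubisco's large subunit without reductant, which could pass for your protein linked to a small partner. If a new band at 50 to 55 kDa matches Rubisco on the Ponceau, treat it as background until the unreduced controls show otherwise. If your peptide includes a native cysteine, oxidation or NEM may reduce recognition.

Immunoprecipitation needs its own test, because the epitope may be buried in the folded protein. Try 5 µL serum with 500 µg of mild detergent extract and 20 µL protein A beads, alongside preimmune serum. Detect with a conformation-specific secondary, since the heavy chain at 50 kDa could obscure your band.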